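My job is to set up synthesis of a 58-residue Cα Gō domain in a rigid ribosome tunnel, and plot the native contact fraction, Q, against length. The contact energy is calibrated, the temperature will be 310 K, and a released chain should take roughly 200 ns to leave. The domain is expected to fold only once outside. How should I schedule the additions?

With folding left until the end, the pace seems a free choice. But each addition needs room in a narrow channel, and room appears only as earlier material drifts away. Load any such channel faster than it clears, and its contents get denser.

For me, denser means more beads within contact distance. Q would err upward, and I'd plot early structure that my own schedule had created. Overly fast growth can indeed raise Q in these models, probably through this crowding. So my interval must cover travel along the tunnel as well as local folding, even for a domain that folds outside.

I'll get a starting value by multiplying the real time per residue by the ratio of simulated to experimental refolding time. Anything far below the 200 ns escape time is suspect, though that's only a rough guide. Then I'll run 30 to 50 independent trajectories at that interval and at ten times it, comparing mean Q and its uncertainty length by length. If the faster set lies higher, I'll slow down and repeat. Production gets the shortest interval that matches its slower partner.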